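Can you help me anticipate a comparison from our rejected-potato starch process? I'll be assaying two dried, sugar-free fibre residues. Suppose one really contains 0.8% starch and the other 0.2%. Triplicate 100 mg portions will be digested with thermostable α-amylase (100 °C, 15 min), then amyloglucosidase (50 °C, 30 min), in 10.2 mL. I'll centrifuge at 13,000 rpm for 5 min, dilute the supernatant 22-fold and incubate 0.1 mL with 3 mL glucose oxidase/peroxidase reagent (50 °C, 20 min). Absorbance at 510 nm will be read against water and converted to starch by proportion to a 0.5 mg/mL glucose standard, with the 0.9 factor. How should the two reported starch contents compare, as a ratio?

The expected fourfold ratio survives only if absorbance is proportional to glucose, so the signal needs comparing with everything else in the cuvette. At 0.8% starch, a 100 mg portion gives 0.89 mg glucose in 10.2 mL. After 22-fold dilution, the 0.1 mL aliquot holds about 0.40 µg, and the 0.2% residue supplies 0.10 µg. The same volume of standard holds 50 µg and typically gives an absorbance of roughly 0.55. The samples therefore contribute only about 0.004 and 0.001.

Extract colour and turbidity are possible additions, since the standard has neither. However, the centrifuged extract is diluted about 680-fold overall. An original absorbance of 0.1 would add just 0.00015, so this is minor unless the supernatant is distinctly dark or cloudy.

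The colour reagent's own background matters much more. It enters every tube at full strength, and reading against water leaves it in the result. A plausible rough value is 0.01 to 0.03, depending on reagent age. That is only a few percent of the standard's reading, but several times either sample's signal. Being additive, it does not cancel in a proportion. With a background of 0.02, the samples read about 0.024 and 0.021 against a standard of 0.57. Since a reading equal to the standard corresponds to about 101% starch, they would be reported as roughly 4.3% and 3.7%.

The reported ratio should thus be about 1.2 to 1, plausibly 1.1 to 1.3, instead of 4 to 1. Both contents will be greatly overstated, and their difference will be close to photometric noise. Subtracting a blank alone would leave signals too small to trust. The remedy is to omit the 22-fold dilution, giving net absorbances near 0.10 and 0.024, and subtract a reagent blank from samples and standards. An enzyme-only digest and an extract blank should also be included, because their contributions become significant without dilution.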